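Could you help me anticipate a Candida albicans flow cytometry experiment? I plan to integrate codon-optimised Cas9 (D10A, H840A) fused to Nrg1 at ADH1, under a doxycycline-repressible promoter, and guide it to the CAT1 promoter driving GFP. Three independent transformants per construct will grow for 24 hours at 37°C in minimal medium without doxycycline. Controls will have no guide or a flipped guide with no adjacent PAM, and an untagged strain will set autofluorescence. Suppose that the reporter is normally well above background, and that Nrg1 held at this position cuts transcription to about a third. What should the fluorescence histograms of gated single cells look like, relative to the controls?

The first consideration is whether fluorescence has time to follow transcription. GFP is fairly stable, so existing protein is lost mainly through growth. With a doubling time of roughly 1.5 to 2 hours, a culture started at an optical density of 0.05 to 0.1 completes about five or six doublings before nutrients run short. Only about 2 to 3% of the starting GFP per cell then remains, against a new level of 33%. Even if repression began only at inoculation and took a few hours to establish, carryover would be small. Approaching stationary phase may raise CAT1 expression, but the controls experience the same change.

Residual cutting by Cas9 could in principle damage the promoter and mimic repression. However, D10A disables the RuvC domain and H840A disables the HNH domain, removing cleavage of both strands. To lower the population signal by two thirds, mutations would have to affect most cells, far beyond any plausible residual activity. Rare events would produce a small dark subpopulation or an odd transformant, leaving the main peak where binding puts it.

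Autofluorescence compresses the measured difference slightly. If the untagged strain reads 1 unit and the controls read 20, the reporter contributes 19, and the repressed strain should read about 1 + 19/3, or 7.3. That is roughly 37% of the raw control signal and remains well clear of background.

The guided strain should therefore give a single peak shifted left to about one third of the control median after background subtraction, or roughly half a decade on a logarithmic axis. Its width should be broadly similar, probably with some overlap between its upper tail and the controls. The no-guide and flipped-guide histograms should nearly coincide at the higher position, with the untagged strain lowest. All three transformants should show a similar shift, with cells becoming dimmer throughout the population instead of splitting into on and off groups.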